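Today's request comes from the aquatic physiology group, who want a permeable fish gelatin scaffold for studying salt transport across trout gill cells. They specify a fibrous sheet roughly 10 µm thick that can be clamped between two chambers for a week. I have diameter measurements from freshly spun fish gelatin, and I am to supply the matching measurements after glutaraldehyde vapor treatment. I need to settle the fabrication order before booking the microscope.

The water in the vapor is my main concern, since it could weld these fibers together before they are fixed. Cutting the dose would only trade that for a sheet that dissolves too soon.

So the first thing on my collector will be about 175 µm of polyvinylpyrrolidone (PVP) fibers, with the fish gelatin spun straight over them. Both layers go from the desiccator into a closed vessel in the hood, above 25% glutaraldehyde, for 90 minutes at room temperature. I should expect a continuous film underneath afterward. That is the PVP, which seemingly soaks up moisture and spares the fibers above it.

I'll clamp the stack without bending it, dissolve the support in water, quench for four hours in 2 M glycine and rinse twice in buffered saline. Any ethanol must wait until after clamping, as it also dissolves PVP.

I can't assume that this works for fish gelatin, and the mechanism is only inferred. I'll measure about 100 fibers before and after exposure, with and without PVP, and soak a spare for the whole week.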